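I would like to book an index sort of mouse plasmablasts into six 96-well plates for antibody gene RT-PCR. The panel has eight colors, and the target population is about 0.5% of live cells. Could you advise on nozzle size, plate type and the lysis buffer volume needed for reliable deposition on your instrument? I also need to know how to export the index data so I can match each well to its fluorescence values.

I would use a 100 µm nozzle at about 20 psi, in single-cell mode. Allow two to three hours including setup, and confirm the sorter model and plate holder when booking, since export steps vary.

1. Bring rigid, full-skirted, RNase-free PCR plates, plus two spares for checking alignment in the corner wells.
2. Preload 10 µL of lysis buffer per well, such as 10 mM Tris at pH 8 with 1 U/µL RNase inhibitor. If your RT protocol requires 4 to 5 µL, that works with careful alignment.
3. Bring at least 3 million filtered cells at about 5 million per mL, with unstained and eight single-color controls. At 0.5%, that is ample.
4. Leave a few wells per plate without cells as contamination controls. Seal, spin and freeze each plate on dry ice immediately.
5. Enable index sorting before starting, since it cannot be recovered afterward, and record one file per plate, named to match its label.
6. Export the FCS files, compensation matrix and, where available, the index CSV. Otherwise, extract well positions with FlowJo's IndexSort plugin. Match to sequences by plate and well, noting whether the values are compensated.

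Open the first plate's export before sorting the rest, to confirm that it contains well positions and all eight colors.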